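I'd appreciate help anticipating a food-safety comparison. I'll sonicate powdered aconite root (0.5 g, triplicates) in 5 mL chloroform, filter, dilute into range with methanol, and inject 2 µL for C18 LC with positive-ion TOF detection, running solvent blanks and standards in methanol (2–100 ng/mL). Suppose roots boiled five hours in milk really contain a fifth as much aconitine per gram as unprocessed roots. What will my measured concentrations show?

We can write each reading as true content multiplied by extraction recovery and detector response, once dilution is accounted for. Anything that affects both powders equally cancels in the ratio, so we are looking for differences between them.

Let's start with ionisation. Chloroform will extract root lipids and, from the boiled sample, milk fat, and methanol standards cannot reveal suppression by either. But consider the dilution. If raw root holds very roughly 0.1 to 1 mg of aconitine per gram, full extraction gives 10 to 100 µg/mL. Reaching our calibration range takes a dilution of hundreds to thousands of times, and even the boiled extract needs a large one. We then inject only 2 µL and separate it on C18, where triglycerides are retained far longer than aconitine. Suppression strong enough to distort a fivefold difference is unlikely.

Retention in the powder is more credible. Aconitine is a base, present partly as salts, and chloroform without added ammonia may leave some behind. Our absolute contents could therefore run low, and boiling in milk could shift recovery somewhat. However, both samples are largely the same root material, extracted identically. As an illustration, a 30% relative change in recovery would move the ratio from 0.20 to 0.14 or 0.26. Erasing the difference would require fivefold better recovery from the boiled root, which we have no good reason to expect. Re-extracting each residue with ammonia present would show how much was missed.

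We should expect the milk-boiled roots to measure roughly a fifth of the unprocessed roots, about an 80% reduction, after correcting for dilution. At equal dilution, a raw extract reading 50 ng/mL would pair with a boiled one near 10 ng/mL. That ratio is more dependable than the absolute contents, and it does not establish that the boiled roots are safe to eat.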